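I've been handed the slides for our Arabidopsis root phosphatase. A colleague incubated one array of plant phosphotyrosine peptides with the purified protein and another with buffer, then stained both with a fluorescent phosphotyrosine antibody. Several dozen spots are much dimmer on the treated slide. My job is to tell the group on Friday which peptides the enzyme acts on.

The readout is missing antibody signal, and enzyme sitting on a peptide could produce that without removing any phosphate. I need a slide with equally concentrated catalytic mutant, which might dim even more spots. Shared hits need investigating, since mutants can trap real substrates. I'll also stain for retained enzyme, and strip treated and buffer slides with urea before phosphotyrosine staining, where recovered signal would mean masking. Then I'll look for product from soluble hits by HPLC, alongside a non-hit and a known substrate. On Friday, I can only present candidates.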